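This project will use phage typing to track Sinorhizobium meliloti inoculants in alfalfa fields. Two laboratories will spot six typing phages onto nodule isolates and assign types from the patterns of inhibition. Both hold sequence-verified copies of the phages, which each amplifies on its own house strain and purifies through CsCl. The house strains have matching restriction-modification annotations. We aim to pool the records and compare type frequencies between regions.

Unit of analysis. Each combination of phage and propagation strain will count as a separate reagent. A phage that marks one isolate in ten may mark as many as seven in ten after growth elsewhere, creating a false regional difference. Agreement in sequence, purification and annotation does not exclude this, because those checks do not measure DNA modification.

Calibration. The size of any effect in these rhizobia is unknown. Before field typing, we will grow all six phages on both house strains and test them together on a shared panel, at equal titre and in triplicate. Clear and turbid zones will be recorded separately, with both counted as positive.

Comparison. For each pair of stocks, we will report the fractions inhibited and Dice similarity, calculated as twice the shared positives divided by the sum of the two positive counts. Agreement between replicates will provide the baseline.

Pooling rule. Regional comparisons will use only stocks produced on one agreed strain. Isolates scored with other stocks will be retyped, as a shift need not be uniform across phages.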